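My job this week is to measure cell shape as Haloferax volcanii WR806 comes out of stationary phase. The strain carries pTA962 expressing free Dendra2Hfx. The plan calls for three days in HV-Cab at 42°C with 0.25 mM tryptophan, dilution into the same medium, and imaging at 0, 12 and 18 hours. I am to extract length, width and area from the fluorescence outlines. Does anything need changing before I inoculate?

The combination of pTA962, constant tryptophan and an old preculture makes me pause. With FtsZ1 fused to Dendra2Hfx, those conditions typically give one large, bright focus per cell, and foci remain common well into regrowth. For a clean FtsZ1 baseline I would use pUE001 without tryptophan and allow 12 to 18 hours in fresh medium.

But what is this plasmid expressing? It is Dendra2Hfx alone, with no division protein attached. In practical experience, the free label forms no foci on either plasmid. I have nothing to clear, and dropping induction would only cost me the signal I need to find cell edges. Waiting before the first image would also lose the stationary shapes I have been asked to measure.

That leaves an ordinary job.

1. I will grow the preculture for three days at 42°C in HV-Cab with 0.25 mM tryptophan, so the cells are well filled with label.
2. I will take the first sample at dilution, then continue in the same medium for the 12-hour and 18-hour samples.
3. I will choose an exposure that gives clear edges without saturation and keep it throughout, with supplemented plasmid-free cells to show me the background.
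4. I will segment the fluorescence images and compare some outlines with transmitted-light images, mainly to catch touching cells that have been merged.
5. I will convert pixels to micrometres and report the distributions of length, width and area at each time.

The plan suits this label, so I will inoculate the pTA962 strain with continuous tryptophan as written.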